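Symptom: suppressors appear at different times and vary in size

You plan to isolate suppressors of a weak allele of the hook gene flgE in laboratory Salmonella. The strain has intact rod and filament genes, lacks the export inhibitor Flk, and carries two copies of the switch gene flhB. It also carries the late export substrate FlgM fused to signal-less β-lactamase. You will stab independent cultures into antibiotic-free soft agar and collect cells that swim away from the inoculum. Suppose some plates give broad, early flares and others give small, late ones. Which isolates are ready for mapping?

Take both kinds straight through ordinary purification and mapping. These cells were selected for swimming, which requires a working flagellum.

Survivors do need an extra sorting step when the selection is for ampicillin resistance. In Salmonella lacking the rod, hook and Flk, selecting for FlgM–β-lactamase export with two flhB copies recovers secY mutants as well as flagellar pore mutants. The secY mutants very likely deliver the fusion to the periplasm through the general Sec pathway. In that experiment, one deletes the export gene fliP and sets aside whatever stays resistant.

Your strain carries the same fusion, but nothing on your plates selects for its export. Leakage into the periplasm by any route cannot propel a cell. Deleting fliP would simply stop every isolate swimming and distinguish none of them, and there is no reason to screen secY.

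Proceed as for any motility suppressor:

1. Pick from the outer edge of one flare per independent culture, including both early and late flares across the collection. Flares from a single culture can be siblings.
2. Streak for single colonies and freeze a purified stock of each.
3. Inoculate fresh soft agar with each isolate, the parent and a wild-type control. Compare swim diameters after equal incubation. The size of the original flare reflects when the mutant arose as well as how well it swims, so rank isolates from this plate.
4. Sequence flgE to identify true revertants and second changes within the gene.
5. Locate the remaining suppressors by transductional mapping or by genome sequencing against the parent.
6. Move each candidate into a fresh copy of the weak flgE strain and measure swimming, as usual when assigning a phenotype to a mutation.

Keep every suppressor that improves swimming in the fresh background, including the modest ones, and go on to characterize its effect on hook assembly.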